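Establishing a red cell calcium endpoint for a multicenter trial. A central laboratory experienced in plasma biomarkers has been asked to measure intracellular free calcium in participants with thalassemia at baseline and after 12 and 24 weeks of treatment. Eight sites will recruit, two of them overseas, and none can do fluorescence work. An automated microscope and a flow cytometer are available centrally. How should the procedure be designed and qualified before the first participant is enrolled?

Use Fluo-4 flow cytometry as a relative endpoint, and make shipping stability the first qualification experiment. Unlike plasma biomarkers, this measurement needs living cells, so samples cannot be frozen and batched, and transit can shift calcium as much as treatment does.

Plan on fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at about 4 °C. Cold and added fuel can hold resting calcium for up to three days, whereas cells in room-temperature heparin or EDTA become leaky to it. Chelation matters little because the assay buffer restores calcium. This stability may not hold in every laboratory, in thalassemic cells or by flow cytometry, so verify it.

Obtain blood near the central laboratory from about ten patients and six healthy donors. Test it fresh and at 24, 48 and 72 hours, both chilled and at controlled room temperature, comparing CPDA with lithium heparin. Choose the conditions that best preserve patients' fresh values and ranking, then confirm them with logged shipments from all eight sites. If overseas deliveries miss that window, qualify a regional laboratory or omit those sites from this endpoint.

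As a starting method, load washed cells at 0.2% hematocrit with 5 µM Fluo-4 AM for an hour at 37 °C in HEPES-buffered Tyrode's with glucose and 1.8 mM calcium. Wash, rest for 15 minutes and acquire 50,000 singlets in triplicate. Confirm that the signal has settled by then, since restoring calcium can cause a transient overload. Include unstained cells, an ionomycin control, calibration beads and a healthy sample shipped alongside. Reserve one dye lot, exclude nucleated cells with a DNA stain and analyze CD71-positive cells separately. Prespecify bead-calibrated, background-subtracted median fluorescence as the main readout and percentage of bright cells as secondary. Keep microscopy for morphology and kinetics.

Establish precision across operators and runs, stability after staining, and within-patient variation from repeat draws. Replicate CVs below 10% and between-run CVs below 20% are reasonable targets, provided the expected effect remains detectable. Fix rejection limits for age, temperature and hemolysis, blind the analysts and collect two baselines.

Transfusion is the main biological confounder, since donor cells dilute the patient's own. Schedule all visits immediately before transfusion, at matched intervals, and record units received. Track MCHC and reticulocytes too, because a treatment that changes hemoglobin concentration or cell age can alter fluorescence independently of calcium. Keep the endpoint exploratory unless qualification supports more.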